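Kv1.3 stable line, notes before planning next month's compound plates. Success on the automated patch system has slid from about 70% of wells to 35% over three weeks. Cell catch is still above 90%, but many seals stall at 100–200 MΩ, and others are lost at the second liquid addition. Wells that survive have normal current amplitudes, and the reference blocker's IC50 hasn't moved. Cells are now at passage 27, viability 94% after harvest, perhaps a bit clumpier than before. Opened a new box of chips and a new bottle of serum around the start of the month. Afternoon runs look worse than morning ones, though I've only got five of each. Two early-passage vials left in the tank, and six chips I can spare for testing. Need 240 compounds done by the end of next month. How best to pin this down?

My best bet is the cells' condition, from passage or the new serum, made worse by waiting in suspension. Clumping and poorer afternoons both fit, though five runs each is only a hint. The chip lot comes next. Normal currents and IC50 make this a seal problem, which 94% viability doesn't exclude.

Today I'll thaw one vial, in the old serum lot if I can get it, and bank more vials before using it up. The second stays frozen. I'll also split the current cells into old and new serum, give everything seven to ten days, and check the logs against opening dates and time since harvest.

Three chips go on comparing those cultures, freshly harvested and side by side if the system allows, otherwise one each. Recovery in old serum means changing lot, while recovery only in the thaw means replacing the culture and capping passage around 20. Chip four gets the best suspension after a three-hour hold, and chip five a fresh afternoon harvest. If only four is poor, I'll harvest before every run. If both are, I'll check deck temperature and solutions. Chip six confirms the fix with the full protocol. If all the cultures seal badly, I'll skip those three and ask the supplier for another chip lot.

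Meanwhile, I'll harvest at 60 to 80% confluence with brief Accutase treatment, strain out clumps, and run within an hour using fresh, osmolarity-checked solutions. If seals recover but still break at the second addition, I'll halve the dispense speed. For stubborn seals, I can try 10 mM calcium during sealing, washed out before baseline.

At 70% success, four wells per compound gives at least two good wells about 92% of the time, so I need 960 wells per concentration or cumulative series, plus controls and repeats. At 35% I'd need about 2,400. I'll order chips now, and start with ten wells each, priority compounds first, if this isn't fixed in two weeks.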